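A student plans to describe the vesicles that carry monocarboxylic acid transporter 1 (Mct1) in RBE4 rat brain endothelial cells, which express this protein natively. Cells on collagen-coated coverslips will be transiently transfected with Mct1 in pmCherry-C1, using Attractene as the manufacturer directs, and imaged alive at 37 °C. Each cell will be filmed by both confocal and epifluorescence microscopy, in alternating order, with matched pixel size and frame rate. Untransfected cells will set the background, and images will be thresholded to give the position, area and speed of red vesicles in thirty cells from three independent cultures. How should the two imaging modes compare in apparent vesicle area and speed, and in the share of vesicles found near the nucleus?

The signal begins as mCherry-Mct1, which passes through the secretory pathway to the surface and then into endosomes and lysosomes. Because mCherry resists acid and proteolysis, some red objects may retain the fluorophore after the transporter has been degraded. This limits calling every object an Mct1 carrier, but both modes view the same objects in the same cells, so it should have little effect on their comparison.

The light is then collected differently. Confocal imaging rejects out-of-focus fluorescence, whereas epifluorescence includes it, and thresholding turns that blur into larger outlines or merges neighbours. Untransfected cells correct for autofluorescence but not for haze from the fusion protein itself. A large discrepancy would require much of the signal to lie well outside the focal plane. Spread RBE4 cells are roughly a micrometre thick at the periphery and a few micrometres near the nucleus, so the effect should be modest and mostly central. There, epifluorescence loses some vesicles to merging, while a confocal section omits some above or below it.

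Finally, speed comes from the displacement of centroids, which symmetrical blur barely shifts. Vesicles leaving the confocal section could shorten tracks or bias the sample, but movement in such flat cells is mainly lateral. Matched frame rates and alternating order remove the other obvious sources of difference.

The two modes should therefore give broadly the same description. Apparent areas should be somewhat larger by epifluorescence, depending on the threshold, with the smallest vesicles limited by diffraction in both. Speeds should be similar. Both should show a comparable concentration of vesicles near the nucleus, with epifluorescence tending to give a slightly lower counted share where crowded vesicles merge.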